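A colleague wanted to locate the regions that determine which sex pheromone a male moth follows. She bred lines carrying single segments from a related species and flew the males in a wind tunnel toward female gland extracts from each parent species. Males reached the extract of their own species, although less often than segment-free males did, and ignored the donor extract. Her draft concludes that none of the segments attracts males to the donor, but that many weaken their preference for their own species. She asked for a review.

This conclusion could discard a real preference region while crediting others with an effect that is only poor flight. The donor blend may be unacceptable for several independent reasons. A segment that removes one leaves the others in force, so arrivals stay at zero. Meanwhile, markers or foreign DNA may make carriers less responsive to everything.

She should pilot extract from F1 hybrid females, checking that it contains the donor components and draws some males while remaining clearly disfavored. Males carrying the whole relevant donor chromosome should prefer it to recipient extract, showing that it still measures the species difference.

She should then divide each line's males evenly between F1 and recipient extracts. Within each line, she can subtract the fraction reaching recipient extract from the fraction reaching F1 extract, and look for positive differences using Fisher's exact test with Holm correction. The other carrier lines are the proper reference, since comparison with segment-free males mixes preference with vigor.

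Evidence for this design is limited, so she should retest any hit using recipient extract supplemented with a donor component or solvent alone.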